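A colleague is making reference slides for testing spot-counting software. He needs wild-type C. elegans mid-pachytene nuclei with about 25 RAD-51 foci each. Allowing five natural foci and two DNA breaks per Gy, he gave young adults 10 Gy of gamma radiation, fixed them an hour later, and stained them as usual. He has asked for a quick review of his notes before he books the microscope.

The figure of two per Gy describes breaks, whereas the software will count foci. At this stage and time, foci rise by only about 0.7 per Gy, around a third as fast. He should expect about 12 per nucleus on these slides, even with good staining.

The better starting calculation is (25 − 5) / 0.7, or close to 30 Gy. Experience elsewhere is mixed, so he should check it with a series at 0, 10, 20, 30 and 45 Gy, irradiating 22 to 24 hours after L4 and keeping the one-hour recovery. He should hand-count deconvolved stacks from at least six gonads per dose over two biological replicates, skipping apoptotic nuclei. He can then interpolate the dose for 25 foci and confirm it on another batch.

Simply jumping to 60 Gy or more would make the images less representative, because foci would no longer favor the outer thirds of chromosomes. His existing slides can serve as a sparse reference set, labeled by counted foci rather than presumed breaks.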